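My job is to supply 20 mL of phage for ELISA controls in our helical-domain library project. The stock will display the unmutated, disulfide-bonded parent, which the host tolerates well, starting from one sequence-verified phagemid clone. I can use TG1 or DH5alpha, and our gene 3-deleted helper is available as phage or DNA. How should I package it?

The quickest route uses cells that can be infected by the particles they release. That makes me pause, because a harmful construct might then circulate among the producers. It may be why randomized libraries of such domains can lose several logs of titer on superinfection, a loss avoided by electroporating them into F-negative cells that carry the helper.

But there has to be a harmful variant to circulate. My flask will contain one well-tolerated sequence, and a particle entering a neighbour would deliver what that cell already has. The parent is exactly the sort of construct that superinfection handles well.

I'll grow the clone in TG1 to mid-log, add helper phage, select overnight for phagemid and helper, and titer the cleared supernatant as usual.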